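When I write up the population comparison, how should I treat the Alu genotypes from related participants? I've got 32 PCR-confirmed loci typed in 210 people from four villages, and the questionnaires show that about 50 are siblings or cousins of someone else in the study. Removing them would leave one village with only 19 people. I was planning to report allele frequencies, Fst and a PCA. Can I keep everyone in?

Yes, you can keep everyone, provided you account for the families. Relatives mainly make estimates less precise than the sample size suggests, although large families can inflate Fst and form their own PCA clusters.

Assign family IDs from the questionnaires, since 32 biallelic loci are too few to infer kinship reliably. Then make a comparison subset with one person per family, chosen without regard to genotype. If your count of 19 came from dropping every relative, this will recover some people.

- Report allele frequencies from all 210, with confidence intervals from resampling whole families within villages. If a few large families dominate, use a pedigree-weighted estimator such as BLUE.
- Calculate Weir and Cockerham's Fst for both the full set and the subset, bootstrapping over loci for intervals. Use the subset for permutation and Hardy-Weinberg tests, which assume independent individuals.
- Compute the PCA axes from the subset and project the relatives onto them. With 32 loci, overlap between neighbouring villages would be unsurprising.

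Even 19 people are usable, though a frequency near 0.5 will have a 95% interval of roughly plus or minus 0.16.

In the paper, give the numbers of people and families per village, and note that kinship was self-reported. If the two analyses agree, put the subset results in the supplement. If they differ, base your conclusions on the subset.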